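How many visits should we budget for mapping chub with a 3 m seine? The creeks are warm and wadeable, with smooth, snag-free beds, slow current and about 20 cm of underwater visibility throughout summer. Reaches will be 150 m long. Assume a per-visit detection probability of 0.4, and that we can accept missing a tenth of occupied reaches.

Snagging is the common concern, but your beds offer nothing to catch the net.

Relying on capture does raise the question of whether simply watching would reveal more. With a metre or so of visibility, snorkeling often detects chub two to three times as frequently as seining, probably because escaping fish remain in sight. That requires water you can see through, and at 20 cm a chub would vanish almost as soon as it moved. Capture is the appropriate choice.

Go ahead with the seine. The chance of missing an occupied reach in k independent visits is (1 − p)^k. At your assumed 0.4, four visits miss about 13% and five about 8%, so budget five.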